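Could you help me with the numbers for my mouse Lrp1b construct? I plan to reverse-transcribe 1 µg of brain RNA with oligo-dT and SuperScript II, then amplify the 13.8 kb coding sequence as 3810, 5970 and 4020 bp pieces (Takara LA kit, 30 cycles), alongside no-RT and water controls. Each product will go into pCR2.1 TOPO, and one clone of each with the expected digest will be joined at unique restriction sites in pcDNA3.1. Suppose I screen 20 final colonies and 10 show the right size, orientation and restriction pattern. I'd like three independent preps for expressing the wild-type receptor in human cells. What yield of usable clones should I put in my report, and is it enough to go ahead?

Your screen gives 10 of 20, or 50%, with the right structure, but a digest misses almost all point mutations. Whether those clones are usable depends on how many errors you should expect across 13.8 kb.

The LA enzyme blend proofreads, but it is only several times more accurate than Taq. Assuming roughly one error per 100,000 bases per doubling and about 20 effective doublings, you would have around three substitutions per assembled sequence. SuperScript II might add another 0.5 to 1. About three quarters of random coding substitutions change the protein, so a rough estimate is two or three such changes per construct, leaving only about a 5–15% chance of a wild-type receptor. The true rate could differ severalfold, but it would need to be tens of times lower before you could reasonably assume the sequence was right.

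Also, you are choosing just one clone of each fragment, so every final colony inherits the same mutations from those three parents. Your ten positives are copies of one design, and they will essentially all be right or all be wrong. Picking three of them gives you no protection.

I would report "10/20 correctly assembled by restriction analysis; none yet sequence-verified." The likeliest number encoding wild-type Lrp1b is zero, so that isn't enough to start expression. Before assembly, fully sequence several clones per fragment, perhaps four to eight and more if needed for the 5970 bp piece, ideally from separate RT-PCRs. Compare them with your strain's reference, allowing for real splice variants, and repair errors or swap segments as necessary. A higher-fidelity polymerase would cut this work considerably, though you would need to A-tail its products for pCR2.1. Then assemble the verified pieces and sequence the final plasmids. At that point, ten positives would be ample for three preps.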